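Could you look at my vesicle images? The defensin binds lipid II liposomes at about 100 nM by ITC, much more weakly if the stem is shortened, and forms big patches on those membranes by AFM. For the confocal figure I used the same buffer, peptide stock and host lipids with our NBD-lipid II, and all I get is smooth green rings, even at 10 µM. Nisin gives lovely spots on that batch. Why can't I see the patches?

I don't have the images here, but from your description I suspect the NBD is blocking binding or the assembly that follows. It usually sits on the stem lysine, and your ITC says the defensin needs the stem. Nisin recognises the pyrophosphate, so its spots don't show that your defensin can cluster this analogue.

Check where your label is attached, then repeat the ITC with NBD-lipid II liposomes, or compare peptide capture by labelled and unlabelled liposomes if material is short. Much weaker binding would settle it, but normal binding wouldn't clear the dye, which could still prevent assembly.

If it is on the lysine, make the figure with about 0.4 mol% lipid II labelled at the far end of its tail, leaving the stem free. It's made by clicking NBD-alkyne onto omega-azido lipid II. A tail dye could interfere too, so show your dye-free AFM alongside.

If you can't get that probe, use 1 to 2 mol% unlabelled lipid II and about 1 µM defensin, with 5 to 10% of the peptide carrying a dye away from its binding face. Check that the conjugate is still active, and include vesicles without lipid II. Simply diluting your NBD version with unlabelled material may fail, because the patches could exclude it.

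If the rings stay smooth with the stem unmodified, check the AFM dimensions, since patches below about 250 nm can blur into a smooth ring. Image the vesicle pole with fast scans, or try STED. The AFM support could also favour patch growth, so fluorescence imaging of the same supported bilayers is your best fallback.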